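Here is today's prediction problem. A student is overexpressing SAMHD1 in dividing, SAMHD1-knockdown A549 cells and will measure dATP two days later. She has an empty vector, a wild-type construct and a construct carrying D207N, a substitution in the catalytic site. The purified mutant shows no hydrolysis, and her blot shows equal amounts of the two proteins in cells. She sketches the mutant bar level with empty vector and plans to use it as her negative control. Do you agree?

You should. Purified-protein results can mislead when a mutation affects regulation, as with D137A, because the active site survives and the overexpressed enzyme may still partly drain the pool. Her substitution breaks the catalytic site itself, and extra protein or GTP would not repair that.

So she can keep her sketch and use the control as planned. She measures dATP across independent transfections, expecting only wild type to lower it. Cellular results with SAMHD1 mutants vary among labs, so she should check in those same samples that D207N tracks empty vector.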